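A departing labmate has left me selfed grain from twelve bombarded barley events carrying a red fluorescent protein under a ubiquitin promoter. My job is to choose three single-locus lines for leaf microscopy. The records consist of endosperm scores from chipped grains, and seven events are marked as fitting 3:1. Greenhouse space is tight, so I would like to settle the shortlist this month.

What we need is red leaves, and so far nobody has looked at one. In bombarded wheat, glowing endosperm overstates the number of glowing seedlings by around a tenth, and some events light up no seedlings at all, despite a constitutive promoter. Even a tidy 3:1 event can disagree between tissues. I cannot assume that rate for barley with another promoter, so I need paired scores from each event before discarding any.

First, I will take about 60 grains per event at random, dark ones included. I'll cut each, score its endosperm, and germinate the embryo half for a few days under the same number, alongside untransformed controls.

Second, I will classify each grain as red in both tissues (a), endosperm alone (b), seedling alone (c), or neither (d). This pairing matters most, since matching totals can conceal individual disagreements.

Third, I'll forecast the expressing seedlings from N red endosperms as N × a/(a+b). If n red endosperms produce no mismatch, the 95% upper limit on failure is about 3/n. A perfect 45 would still allow about 7%.

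Fourth, I'll test each tissue separately against 1:1, 3:1 and 15:1. Chi-square is the sum of (observed − expected)²/expected over the red and dark classes, and a value above 3.84 rejects the ratio. Possibly none will fit.

Fifth, I will report 3:1 as consistent with one expressing locus. That locus could hold several copies, and silent loci could lie elsewhere, so I can't call the insert simple.

Finally, I'll choose plants on leaf fluorescence, use PCR to separate silent carriers from noncarriers among the dark seedlings, and score leaves again next generation. I will hold backup events until then, because no amount of sowing rescues a line that expresses only in endosperm.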